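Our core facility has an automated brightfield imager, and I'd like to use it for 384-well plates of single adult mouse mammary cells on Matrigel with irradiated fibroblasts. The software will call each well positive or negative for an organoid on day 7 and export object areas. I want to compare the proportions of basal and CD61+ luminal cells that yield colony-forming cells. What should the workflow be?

Test the software's calls against a colony assay before scaling up. By eye, about half the luminal wells containing colony-forming cells appear empty, while basal wells are seldom missed, so two similar frequencies look different. Whether automated imaging shares that problem isn't established. The missed clones might be tiny, or might be undivided or dispersed cells, so don't assume the camera finds them.

Image pilot wells of both populations and save the calls. Then recover every well separately, including the software's negatives. Use 5 mg/ml dispase at 37°C for 60–90 minutes, followed by 3–4 minutes in 0.25% trypsin/EDTA and pipetting. Grow the cells in adherent culture with irradiated fibroblasts, in mammary colony medium with serum, EGF and 10 µM Y-27632, under 5% oxygen. After 6–7 days, pair each colony count with its call. Keep dilution-corrected output per positive clone as a separate measurement.

If the calls closely match in both populations, use the imager for frequency. If its negatives yield colonies often enough to change the comparison, use the fraction of replated wells that form colonies.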